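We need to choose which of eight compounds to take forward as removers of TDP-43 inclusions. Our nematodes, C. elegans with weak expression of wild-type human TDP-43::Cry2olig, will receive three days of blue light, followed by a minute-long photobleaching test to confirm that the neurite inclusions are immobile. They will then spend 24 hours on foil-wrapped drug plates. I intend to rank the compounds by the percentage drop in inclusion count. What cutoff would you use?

Change the endpoint before choosing a cutoff, because an inactive compound could score nearly 100% on this schedule. Untreated neurite inclusions disappear after roughly twelve hours in darkness, despite showing no recovery from bleaching through the first six. A minute of observation misses that slow loss. Even a vehicle control cannot rescue an endpoint at which every group is empty.

1. Plan to dose at lights-off and take the final count within six hours, while untreated animals should still have inclusions. This is a practical starting schedule, though it is not proven to pick better compounds.

2. Confirm that window before using any drug, as results are not the same in every lab. Put worms on vehicle and count at lights-off, at your intended endpoint, and after 6, 12 and 24 dark hours. Score the same length of intact neurite with unchanged microscope settings, alongside age-matched siblings that were never illuminated. Use different animals each time, because blue imaging light can switch Cry2olig back on.

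3. Set the exposure from those counts. If they fall early, finish before they do. If they stay well above the unlit baseline, you can treat for longer, within the period you measured.

4. Compare each compound with vehicle at the same time after lights-off. Using mean counts, calculate percentage reduction as 100 × (vehicle − treated) / (vehicle − unlit). The score becomes meaningless as vehicle counts approach unlit counts.

5. Describe a hit as speeding inclusion loss. Whether these inclusions normally disassemble, are degraded or are expelled is unresolved, and a lower count demonstrates neither soluble protein nor restored function. A short exposure may also miss slow-acting compounds.

Advance the compounds whose reductions repeatedly exceed the variation among vehicle plates inside your verified window.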